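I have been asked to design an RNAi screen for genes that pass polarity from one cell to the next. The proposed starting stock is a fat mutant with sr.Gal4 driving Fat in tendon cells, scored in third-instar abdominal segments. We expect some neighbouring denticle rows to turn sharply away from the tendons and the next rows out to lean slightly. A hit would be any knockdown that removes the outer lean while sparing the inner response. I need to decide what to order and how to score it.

I should put the same Fat construct into dachsous mutants, with their own driver-only baseline, before ordering any RNAi lines. The entire screen depends on the outer lean being relay. Yet weak shifts two cells out occur even when the binding partner is missing, and they are probably nonspecific. Comparing only with driver-only fat mutants could send me hunting for modifiers of something unrelated to Fat binding Dachsous.

That gives me four genotypes: each mutant with sr.Gal4 alone, and each with sr.Gal4 plus Fat. I will match backgrounds and take siblings wherever the crosses allow. I can begin with five larvae of each, remembering that so few may miss a faint relay.

I need cell outlines in every image, because rows wander in these mutants. The tendon neighbours are rows 1, 2, 4 and 5. My candidate readouts are rows 0 and 6, two cells out. Row 3 has a source on either side, so I cannot interpret it.

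With genotypes hidden, I will subtract posterior-pointing from anterior-pointing denticles and divide by the total, sideways ones included, separately for each row and larva. First I will make sure that the dachsous mutants' adjacent rows have not clearly repolarised. Then I will pair row 0 with 1 and row 6 with 5.

My first attempt at a number will be (fat mutant with Fat − its baseline) − (dachsous mutant with Fat − its baseline), with a confidence interval across larvae. Here I am assuming that nonspecific effects add on similarly in both, although the mutants lack different genes and start from different patterns. Only an excess pointing the way the inner row turns will count.

My working expectation is a one-cell range, which would leave this screen with no relay to measure. I will set up the four genotypes now and hold the library order until an outer row clearly beats the control.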